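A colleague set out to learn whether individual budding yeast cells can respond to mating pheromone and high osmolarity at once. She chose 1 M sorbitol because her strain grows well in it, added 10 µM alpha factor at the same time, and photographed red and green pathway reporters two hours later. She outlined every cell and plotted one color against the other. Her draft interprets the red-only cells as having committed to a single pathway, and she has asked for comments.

The draft first needs to show that those cells are alive. Growth in sorbitol does not predict survival once pheromone is added, and this combination can kill about a third of cells within two hours. Dead cells make no more reporter and can glow red, which resembles commitment to one pathway even when survivors activate both.

She should repeat the experiment with 0.75 M KCl, where losses should be around one in twenty despite the stronger osmotic shock. She needs untreated, pheromone-only, salt-only, and combined cultures. She should stain samples with 0.01% methylene blue before treatment, at two hours, and at the endpoint, then divide blue cells by total cells, counting several hundred each time. This matters because the expected losses rest on one strain background.

For the plot, she should remove dead cells by a criterion independent of either reporter and state the fraction removed. A reporter-free strain, treated identically, will reveal spurious red signal. Sorbitol can remain as a non-ionic control, provided she analyzes only its survivors.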